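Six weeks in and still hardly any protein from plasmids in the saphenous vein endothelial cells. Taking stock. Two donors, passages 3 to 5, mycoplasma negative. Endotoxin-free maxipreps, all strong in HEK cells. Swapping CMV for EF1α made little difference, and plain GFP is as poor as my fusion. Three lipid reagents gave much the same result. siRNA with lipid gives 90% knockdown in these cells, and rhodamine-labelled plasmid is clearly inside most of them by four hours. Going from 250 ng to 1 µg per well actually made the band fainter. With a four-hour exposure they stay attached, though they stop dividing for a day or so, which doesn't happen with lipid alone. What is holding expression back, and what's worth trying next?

My best bet is that the cells are sensing the plasmid as foreign DNA, through cGAS, STING and the kinases TBK1 and IKKε, and shutting down expression. That fits the fainter band with more DNA, the arrest that lipid alone doesn't cause, and the success in HEK cells, which have little of this pathway. Poor nuclear entry probably adds to it, since plasmid gets in mostly at mitosis and these cells stop dividing. The rhodamine signal could also be largely endosomal, and siRNA only has to reach the cytoplasm.

The quickest way forward is less DNA plus the TBK1/IKKε inhibitor MRT67307. I'll use 100 ng per 24-well of about 40,000 cells, in complete medium, and add 5 µM inhibitor just before the complexes. It has to go back in after the four-hour rinse, since a short exposure isn't enough. I'll wash it out at 24 hours, then blot and count GFP-positive cells at 48. Donors may differ, so I'll compare 0, 2 and 5 µM at 100 and 200 ng.

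In the same experiment, I'll transfect N1-methylpseudouridine GFP mRNA, at about 250 ng per well, with a lipid-only control. Bright mRNA wells would show that delivery and translation work and the trouble is specific to DNA. I'll check sensing by qPCR for IFIT1 and CXCL10 at six to eight hours. Since siRNA works so well, I'll also knock down STING 48 hours ahead, with a non-targeting control, or use about 1 µM H-151.

If blocking the pathway restores expression, sensing is the main barrier. If IFIT1 falls but GFP stays poor, nuclear entry is likelier, and nucleofection is worth trying. If the mRNA fails too, I'll suspect endosomal escape and try an mRNA reagent such as MessengerMAX.

For the real experiments, I'll give empty-vector controls the same DNA and inhibitor, and check that my fusion localises normally. Signalling may not fully recover after washout, so for inflammation, autophagy or metabolism I'd rather use capped, polyadenylated, modified mRNA, which should give a couple of days' expression and avoids both barriers. For anything longer I'll use lentivirus, or adenovirus for high transient levels. I'll give plasmid this one more experiment, and stop swapping lipids and promoters.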